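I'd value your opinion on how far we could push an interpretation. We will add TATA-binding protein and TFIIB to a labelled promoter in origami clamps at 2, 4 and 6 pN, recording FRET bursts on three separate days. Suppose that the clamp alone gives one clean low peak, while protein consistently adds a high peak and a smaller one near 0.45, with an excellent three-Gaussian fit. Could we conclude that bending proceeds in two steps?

Consider what your clean control would establish: that the carrier makes no extra peak unaided. It would say nothing about a signal that takes both carrier and protein to produce. Such a signal is systematic, so it can recur daily and fit as handsomely as a real state.

Origami with these proteins does give density at 0.4–0.5 that is not seen on linear DNA. Why is unknown, and its irrelevance to bending is inferred from controls. Your result would thus not establish two steps. Counting that peak as bent would also exaggerate bending most where it is scarcest, making the complex seem less sensitive to tension.

The deciding measurement is your labelled promoter as a free duplex, with and without the proteins, at matched buffer, concentrations and burst selection. Extend the origami series too, with a zero-force clamp made by cutting the spring, a second promoter, and a run without TFIIB.

If the peak appears on the duplex, or responds systematically to force or TFIIB, an intermediate remains possible, though so do dye effects and fast exchange. If it is absent from the duplex and persists throughout the origami series, fit it as a nuisance Gaussian with one fixed area. Calculate bending from the two outer peaks, check that your conclusions survive reasonable changes to that area, and describe the middle component in the paper as carrier-associated background.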